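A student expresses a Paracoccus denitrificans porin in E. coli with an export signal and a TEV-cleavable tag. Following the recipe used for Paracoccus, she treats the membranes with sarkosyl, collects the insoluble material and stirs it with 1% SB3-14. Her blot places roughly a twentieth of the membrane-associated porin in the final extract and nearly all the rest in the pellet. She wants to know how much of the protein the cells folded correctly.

Assuming only folded protein dissolves, recovery is R = F × E, where F is the fraction originally folded and E is its extraction efficiency. Low R implies low F only if E is high. Sarkosyl can sharply reduce E in E. coli, regardless of success in Paracoccus, though how often is unknown. To hold F constant, split untreated total membranes and extract with and without pretreatment, blotting equivalent fractions. Higher direct recovery then implicates sarkosyl. In that case, purify directly and assess folding afterwards. Test 5% Elugent too, and check cleavage, because SB3-14 can disable TEV.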